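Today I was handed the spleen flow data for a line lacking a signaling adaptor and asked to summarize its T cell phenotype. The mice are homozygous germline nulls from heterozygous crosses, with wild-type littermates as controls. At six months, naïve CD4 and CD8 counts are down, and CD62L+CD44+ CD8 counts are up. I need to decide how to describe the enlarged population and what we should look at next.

I should report these as adaptor-deficient memory-phenotype cells and compare absolute subset counts with littermates as usual. In a CD4-Cre line, this pattern would make me suspect that rare undeleted cells had expanded to replace failing mutants, and I would genotype sorted subsets first. These mice inherited two null alleles, so no T cell has an intact copy, and sorting for deletion would add nothing. I will write up the phenotype and then ask whether it reflects altered differentiation or homeostatic expansion following naïve cell loss.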